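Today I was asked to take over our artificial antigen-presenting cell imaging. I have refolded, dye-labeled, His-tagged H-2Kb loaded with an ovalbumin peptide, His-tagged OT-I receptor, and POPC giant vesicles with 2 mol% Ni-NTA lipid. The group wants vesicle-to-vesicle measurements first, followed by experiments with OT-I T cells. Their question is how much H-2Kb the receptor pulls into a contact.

I cannot take an even coat as my receptor-free expectation. Class I complexes made this way can hold vesicles together and pile up between them, so even inactive OT-I might appear to work. The essential measurement is H-2Kb by itself.

1. I will image each protein alone, starting with 1.25–2.5 pmol per roughly 1.6 µg lipid in 200 µl for 30 minutes. Whichever loading I choose must carry through to the later experiments.

2. Alongside those samples, I will run CD2 alone as the negative control and CD2 vesicles with CD58 vesicles as the positive control.

3. From background-subtracted means, I will calculate R = I(contact) / [I(free A) + I(free B)]. A contact twice as bright as either of two equal coats is just overlap, with R = 1. If H-2Kb exceeds that while a lipid dye remains near 1, it is binding itself. I will compare means from at least three preparations.

4. For mixtures, I will identify the OT-I vesicles with a separate lipid dye. Contacts between two H-2Kb vesicles get their own column, because pooling them with receptor contacts would exaggerate specific binding.

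5. Before the T cells go in, I will photograph existing patches and dilute the vesicles if I need uniform coats. For a cell contact, my denominator is that single vesicle's free membrane, avoiding anywhere it touches another vesicle.

6. To confirm recognition, I will compare a weaker peptide on H-2Kb and examine ZAP70 recruitment. A self-binding batch can still give affinity-dependent responses, so I will not throw it out for that alone.

Only one laboratory's evidence supports this effect, and refolding, dye or aggregates could be responsible. If we need the cause, I will try freshly size-excluded protein, mostly unlabeled protein and a density series. I will not extrapolate to class II, other anchors, sparse coats or living cell membranes.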